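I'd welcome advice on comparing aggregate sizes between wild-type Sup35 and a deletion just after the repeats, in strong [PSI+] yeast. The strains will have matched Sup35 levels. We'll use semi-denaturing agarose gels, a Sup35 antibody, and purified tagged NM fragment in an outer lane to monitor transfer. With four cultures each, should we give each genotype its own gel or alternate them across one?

Most people would ask whether abundance explains any shift, but your levels are matched.

The tagged fragment catches my eye, because aids to measurement can change a living subject, much as urethane slows retinal oscillations in anaesthetised mice. To do that, it has to be present while the system is working. Co-expressed NM joins aggregates and erases this deletion's size effect, even as one matching copy under the native promoter. That is why fragment-free strains come first, and any tag should be full-length and checked against them.

Your NM only occupies a separate lane and never meets a cell, so you already have the fragment-free comparison. Keep the transfer control, and alternate the genotypes across one gel, where they share running conditions. Load equal amounts, compare the smear profiles, and attribute a consistent shift to the deletion.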